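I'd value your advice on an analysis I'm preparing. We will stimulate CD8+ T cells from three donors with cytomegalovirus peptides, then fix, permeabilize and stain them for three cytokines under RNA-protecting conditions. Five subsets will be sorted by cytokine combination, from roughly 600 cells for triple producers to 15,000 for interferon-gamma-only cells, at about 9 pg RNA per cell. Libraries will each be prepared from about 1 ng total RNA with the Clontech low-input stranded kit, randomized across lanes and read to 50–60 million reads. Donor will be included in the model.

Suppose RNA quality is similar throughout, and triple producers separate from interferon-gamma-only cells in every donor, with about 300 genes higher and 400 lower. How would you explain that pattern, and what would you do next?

Library complexity depends mainly on how much usable RNA enters the reaction. Sorting fewer cells would matter if it reduced that input, but 600 cells at 9 pg give about 5 ng, comfortably above the 1 ng needed. Every library therefore starts from roughly 110 cells' worth of RNA, drawn from a pool of hundreds or more. With similar quality and depth, the smaller sort should not appreciably reduce transcript detection.

The likeliest explanation is that triple producers occupy a distinct transcriptional state, reproduced across your three donors. It could reflect stronger activation, a different memory differentiation state or different T cell clones, and the 700 genes need not all cause polyfunctionality.

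Next, confirm that transcripts for the two additional cytokines are enriched as expected, then run pathway analysis on the donor-adjusted results with false discovery rate control. See whether the other three subsets show graded expression with cytokine number. Finally, validate leading regulators by flow cytometry in new donors, and perturb the best candidates to test whether they alter cytokine co-production.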